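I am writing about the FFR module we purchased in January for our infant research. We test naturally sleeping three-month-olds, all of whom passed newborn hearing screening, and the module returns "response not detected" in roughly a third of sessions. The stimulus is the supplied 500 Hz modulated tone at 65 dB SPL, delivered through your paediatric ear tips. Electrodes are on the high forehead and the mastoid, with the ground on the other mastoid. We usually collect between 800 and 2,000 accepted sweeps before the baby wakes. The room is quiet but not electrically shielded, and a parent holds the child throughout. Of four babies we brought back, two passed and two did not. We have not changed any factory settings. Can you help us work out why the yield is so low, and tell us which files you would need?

The likeliest cause is too little averaging for a small infant response, which would fit two babies passing on retest. Compare residual noise in passed and failed sessions: higher noise in failures points to the first two items below, and similar noise to the last two.

- Recordings may be too short. Aim for 3,000 to 4,000 sweeps, and apply electrodes before a feed to save sleep time.
- Holding can add movement and electrical interference. Try a bassinet, unplug nearby chargers and keep impedances below 5 kΩ.
- A leaking tip loses low frequencies, so recheck the seal once the baby settles.
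- The setup may not suit infants. Use the mastoid on the stimulated side as reference and check the modulation rate, since about 80 to 100 Hz works much better than 40 Hz in sleeping babies.

If quiet recordings still fail, pilot 70 to 75 dB SPL or a higher carrier, as your protocol allows, since 500 Hz responses are often weak at this age.

Please send the settings file, raw EEG or averages, detection reports, and impedance and rejection logs for three passes, three failures and both visits of the retested babies, all de-identified, plus your software version.

These results do not establish hearing loss, but I would refer the two repeat failures for audiology, including 1,000 Hz tympanometry, because middle ear fluid can develop after screening.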